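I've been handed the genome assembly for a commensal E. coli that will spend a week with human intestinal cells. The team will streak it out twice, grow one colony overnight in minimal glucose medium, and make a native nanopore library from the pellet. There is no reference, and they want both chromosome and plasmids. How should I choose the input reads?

My instinct is to call the whole yield bacterial, so I should ask whether anything else feeds that total. Unnoticed contributors inflate an estimate, as when drink minus urine is called retained water although some leaves in the stool. In DNA extracted from a co-culture, human repeats can survive host filtering, exaggerate bacterial depth and assemble into bogus plasmids.

That requires human DNA in the tube. This library will come from a pure broth culture, two streakings away from the human cells. Those cells can't grow along with the colony, and their DNA will have been left behind.

So this is an ordinary isolate assembly. I'll apply my normal length and quality filters, estimate depth from the passing bases, and assemble them, keeping enough of the shorter reads to represent small plasmids.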